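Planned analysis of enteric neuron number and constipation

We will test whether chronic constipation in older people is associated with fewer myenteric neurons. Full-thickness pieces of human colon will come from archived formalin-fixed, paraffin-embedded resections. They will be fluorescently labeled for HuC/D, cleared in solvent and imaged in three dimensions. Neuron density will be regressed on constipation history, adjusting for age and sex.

Copper sulfate treatment will precede immunolabeling, coming after bleaching and followed by thorough washing. In thick archival human tissue prepared for solvent clearing, this largely removes pigment autofluorescence and preserves the signal. The usual thin-section order, with copper last, suppresses specific signal in such blocks, and missed neurons would distort the regression. As findings vary among laboratories, we will image spare pieces identically with copper first, last and omitted. We expect copper first to give the highest contrast and, on seeing this, will use it for every specimen entering the model.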